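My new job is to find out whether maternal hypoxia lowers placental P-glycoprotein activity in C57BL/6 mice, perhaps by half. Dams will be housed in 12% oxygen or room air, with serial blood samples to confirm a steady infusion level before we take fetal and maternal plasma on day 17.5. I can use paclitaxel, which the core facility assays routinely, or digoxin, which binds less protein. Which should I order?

Most people would worry that hypoxia alters maternal clearance, but a ratio taken at a confirmed plateau allows for that.

What I need to picture is the path each molecule takes relative to where the pump sits. An efflux pump buried inside a layered barrier can only turn back what enters its own membrane. Anything carried past in a channel goes uncounted, so two equally good substrates can be very unequal reporters.

In the mouse labyrinth, P-glycoprotein lies at the interface of two syncytial layers whose cytoplasms are connected by gap junctions. Digoxin is slender and permeates membranes poorly, so much of it probably goes through those channels. Its reputation comes from brain and cultured cells, which can't vouch for it here. Halving activity should lift its ratio by only about 17%, and I'd be liable to report that hypoxia does nothing. For wider, more lipophilic paclitaxel, the prediction is about 75%.

I'll order paclitaxel, then, and begin with 3 µg/h under the skin for 48 hours, asking the core for quantification down to 0.2 ng/mL. Its binding is something I can measure. Unbound fractions should be near 0.20 in fetal plasma and 0.07 in maternal, which means multiplying the total ratio by nearly three. But fetal albumin climbs steeply at this age, and hypoxia could delay that, so I'll match gestational ages closely and run equilibrium dialysis separately for each oxygen group.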